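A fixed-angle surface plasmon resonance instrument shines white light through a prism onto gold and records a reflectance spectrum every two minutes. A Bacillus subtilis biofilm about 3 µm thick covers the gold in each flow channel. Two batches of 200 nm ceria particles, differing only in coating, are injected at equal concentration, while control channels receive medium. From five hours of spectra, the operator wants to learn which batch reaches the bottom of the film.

The usual approach ranks batches by resonance redshift, but that shift mixes opposing effects. The plasmon senses only the lowest few hundred nanometres, where

Δλ ≈ S(Δn_particles + Δn_film),

with S the refractive index sensitivity. Arriving particles make the first term positive, while loosening makes the second negative. The sum can remain negative for hours despite penetration.

Dip depth instead follows energy loss. With internal damping a and radiative damping b, the minimum reflectance is approximately

R = [(a − b)/(a + b)]².

Particles that scatter or absorb near the gold increase a. Provided a is at least b, R therefore rises, even while the resonance moves toward blue.

This gives the procedure. Fit each dip locally, using a common intensity reference and no individual rescaling. Calculate ΔR = R(t) − R(injection), subtract the control's change, and rank by the size and speed of sustained rises exceeding replicate variation.

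Experimental support is limited and comes from angular scans. Restructuring also increases a, so verify particle depth by confocal imaging, and look for a later redshift over 24–48 hours.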